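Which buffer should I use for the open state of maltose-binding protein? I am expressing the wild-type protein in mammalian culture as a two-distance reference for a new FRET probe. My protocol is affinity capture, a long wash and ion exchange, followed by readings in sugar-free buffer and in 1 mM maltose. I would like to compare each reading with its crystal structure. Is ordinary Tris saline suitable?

Make the W340A mutant and raise your maltose to 10 mM, because the pocket matters more here than the buffer. Wild-type protein from mammalian cells can remain closed after washing and ion exchange, probably around something it picked up in the host. Maltose's quick release is no guide to how that ligand behaves. Your supposed open distance could be off by the full conformational change.

The mutation restores switching at the cost of a Kd near 280 µM. From occupancy = [L]/(Kd + [L]), your 1 mM gives 78%, whereas 10 mM gives 97%. Titrate the labeled protein to confirm saturation.

Use one pair that shortens on closure and another that lengthens. Read donor fluorescence with and without acceptor in both states, and correct with a construct lacking the acceptor site. Assign the open structure once the efficiencies move oppositely, saturate and change by about the expected amount.

Support for the carryover explanation is limited, so test any wild-type protein you already have. If it switches fully, you can keep it.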